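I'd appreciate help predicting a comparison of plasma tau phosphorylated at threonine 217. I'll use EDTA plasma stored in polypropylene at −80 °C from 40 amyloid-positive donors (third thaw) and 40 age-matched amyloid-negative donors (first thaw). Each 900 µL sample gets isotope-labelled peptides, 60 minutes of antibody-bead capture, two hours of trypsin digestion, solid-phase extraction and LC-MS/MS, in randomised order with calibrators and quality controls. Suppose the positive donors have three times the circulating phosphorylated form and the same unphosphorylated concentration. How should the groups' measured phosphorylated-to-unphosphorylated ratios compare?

The assay captures tau, digests it and measures the phosphorylated and unphosphorylated peptides against their labelled standards. Tripling the phosphorylated form while leaving the other unchanged should therefore triple the ratio, provided both groups are recovered similarly.

The one systematic handling difference is that the positive samples are on their third thaw and the negative samples are on their first. Neither randomised run order nor standards added afterwards would correct for damage during earlier thaws. To change the conclusion, though, two extra cycles would have to remove a large share of the phosphorylated form selectively. Erasing the difference would take a loss of roughly two thirds.

That is implausible with ordinary thawing and prompt refreezing. Tau is intrinsically disordered, so it has little folded structure to lose, and its very low plasma concentration makes self-aggregation unlikely. Plasma tau already circulates largely as fragments, and the assay needs only a fragment containing both the capture epitope and the measured peptide. EDTA suppresses metal-dependent phosphatases and proteases, polypropylene limits adsorption, and little enzymatic activity occurs at −80 °C. Any loss shared by the two forms also cancels in the ratio.

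For scale, even if the extra thaws selectively removed 10% of the phosphorylated form, the threefold difference would become about 2.7-fold. Dephosphorylation would push in the same direction, slightly narrowing the gap. The unequal thaw counts belong in your methods, but they should not alter the finding.

Individual donors will scatter, and 40 per group should be ample to resolve a difference this large. Expect the amyloid-positive group's measured phosphorylated-to-unphosphorylated ratio to be about three times that of the amyloid-negative group.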